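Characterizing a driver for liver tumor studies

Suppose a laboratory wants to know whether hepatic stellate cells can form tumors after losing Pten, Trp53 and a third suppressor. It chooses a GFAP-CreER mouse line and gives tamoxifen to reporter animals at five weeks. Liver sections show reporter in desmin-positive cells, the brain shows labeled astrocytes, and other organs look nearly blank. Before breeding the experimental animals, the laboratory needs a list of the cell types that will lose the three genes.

That list is incomplete until the blood vessels have been searched. A GFAP-CreER driver can recombine in a small fraction of skin endothelial cells, which stellate and glial markers cannot identify. These few cells may produce no lesions after Pten and Trp53 deletion, yet give angiosarcoma in nearly every mouse when Ptpn12 is also lost.

Using the study's induction regimen and uninduced controls, add CD31 to the stains for every organ, including those that look blank. Give priority to head, extremity and perianal skin, and include the mediastinum. Find the CD31-positive vessels first, then check them for reporter. Confocal stacks and nuclear ERG staining help separate endothelium from its neighbors.

Report labeled cells as a fraction of endothelial cells at each site. Finding none among N cells gives a 95% upper bound near 3/N, so excluding 0.1% takes about 3,000 cells spread across sections and mice.

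The evidence rests on one line, so measure your own. Labeling does not guarantee tumors, but it warrants regular inspection for dark skin lesions.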